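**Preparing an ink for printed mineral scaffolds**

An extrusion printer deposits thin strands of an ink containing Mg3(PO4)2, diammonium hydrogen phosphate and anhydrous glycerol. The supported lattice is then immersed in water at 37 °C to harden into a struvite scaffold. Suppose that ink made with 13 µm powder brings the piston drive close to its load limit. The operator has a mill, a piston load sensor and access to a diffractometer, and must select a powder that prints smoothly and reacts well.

Grinding the whole batch to a few micrometres can defeat both aims. Extrusion may become harder, conversion is unlikely to improve, and struvite can almost disappear in favour of dittmarite. Struvite binds six waters to dittmarite's one, and all must arrive from the bath. Fines probably impede that supply by narrowing pores and forming an early skin. Thin strands cannot be assumed exempt.

Retain three parts coarse powder and add one part of 3–4 µm powder, separately wet-milled in ethanol and dried. This blend can more than halve the extrusion force, probably because closer packing releases glycerol for flow. Holding salt content and liquid ratio constant, record the steady piston load through the actual nozzle. Then reduce the fines as far as printing and cohesion allow, since they cost struvite.

Quantify struvite, dittmarite, newberyite and residual powder by Rietveld refinement after three and seven days of immersion. This check on real lattices matters because the evidence is narrow, the mechanism is inferred, and powders above 13 µm are untested.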